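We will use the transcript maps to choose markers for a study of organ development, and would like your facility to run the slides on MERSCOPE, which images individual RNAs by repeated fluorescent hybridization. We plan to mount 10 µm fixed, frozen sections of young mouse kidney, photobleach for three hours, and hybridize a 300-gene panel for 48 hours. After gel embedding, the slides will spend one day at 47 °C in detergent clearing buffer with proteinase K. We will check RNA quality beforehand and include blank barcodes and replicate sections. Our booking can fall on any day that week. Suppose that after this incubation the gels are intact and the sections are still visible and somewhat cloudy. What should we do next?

Cloudiness after clearing usually means that protein or lipid remains and is scattering light. Fixed kidney is rich in cross-linked basement membranes and densely packed tubules, so incomplete digestion after one day is plausible. Residual material can fluoresce and bind readout probes, creating false spots while burying real ones. Because clearing varies among structures, the lost counts could resemble regional expression and mislead marker selection. Blank barcodes mainly reveal false calls, replicates could share the same bias, and photobleaching does not remove scattering material.

Precipitated detergent could also look cloudy, since SDS comes out of solution on cooling. That haze would tend to extend beyond the section and disappear on warming, however, and would not explain why the tissue itself remains visible. A lifting or damaged gel is similarly unlikely, given that the gels are intact.

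Further clearing has its own possible cost. The RNA is held in the gel by anchoring, and its encoding probes remain attached through base pairing. Prolonged heat increases the risk of RNA breakage and probe loss, so simply extending the incubation at 47 °C could trade background for weaker signal. About one day is the usual limit at that temperature. Proteinase K and detergent remain active at 37 °C, where embedded samples tolerate several more days, and neither attacks RNA or polyacrylamide. The flexible booking means that waiting costs little, while nothing yet justifies harsher treatment or discarding the sections.

The next step is to move the slides into fresh clearing buffer with proteinase K at 37 °C and postpone imaging until the tissue is transparent. Keep the dishes sealed and humidified so that the gels cannot dry, and inspect them daily, with the run provisionally booked for later in the week. Incomplete clearing is very likely the explanation, and another one to three days will probably be enough, although the exact time depends on how heavily the tissue was fixed. Once the cloudiness has gone, proceed with washing, staining and imaging.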